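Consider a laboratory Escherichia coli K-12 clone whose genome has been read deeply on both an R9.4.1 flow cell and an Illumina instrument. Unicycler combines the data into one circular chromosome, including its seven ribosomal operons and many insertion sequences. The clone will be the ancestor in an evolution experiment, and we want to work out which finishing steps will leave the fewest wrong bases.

Divide the errors into H, those short reads cannot fix, and E, those they can. Short reads map ambiguously within repeats, which probably supply much of H. NextPolish removes nearly all of E, so the final count is approximately H, typically several dozen.

Long reads span repeats, so medaka can shrink H. Their noise adds errors by the thousand, but these are mainly homopolymer indels belonging to E. Given deep, even Illumina coverage, that term drops out.

Therefore, run medaka once with the basecaller's matching model, then NextPolish for up to four rounds. Only a handful of errors should survive.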